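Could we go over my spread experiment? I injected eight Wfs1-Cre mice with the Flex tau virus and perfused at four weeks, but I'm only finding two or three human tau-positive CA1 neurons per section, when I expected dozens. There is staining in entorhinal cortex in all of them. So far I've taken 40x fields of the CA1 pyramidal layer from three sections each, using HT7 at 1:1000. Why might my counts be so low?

My first suspect is the injection, since entorhinal staining can look convincing even when it misses most layer II islands or lands too ventrally. Scan your existing slides at low power, including the dentate gyrus, looking for filled islands and a tau-positive axon band in CA1 stratum lacunosum-moleculare.

- If the islands are sparse and the band is faint, targeting or dose is the problem. Check coordinates with dye, confirm the titer and use a fresh aliquot.

- If the dentate is labeled, you may be too deep. Even in Wfs1-Cre mice, spread favors CA1 near DV -3.3 mm but shifts toward the dentate near -3.7 (AP -4.85, ML 3.45, from bregma). The boundary is uncertain, so map your injection centers and test a shallower depth with a Cre-dependent reporter.

- If the band is strong only in places, your three sections may have missed the recipient zone. Stain every sixth section and count the whole of CA1, since a few 40x fields aren't comparable to whole-section counts.

- If the band is strong but cell bodies are barely visible, suspect detection, because recipients hold far less tau than donors. Try HT7 at 1:250 and 1:500 for 48 hours at 4 °C, adding tyramide amplification if needed. Set exposure on CA1 and include uninjected tissue. Biotinylated HT7 avoids background from mouse IgG.

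If all four check out, compare your tau variant, capsid and mouse age with the protocol you're following, and add an eight-week group. Be careful about simply injecting more virus, because CA1 also expresses Wfs1 and direct transduction can mimic spread. I'd restain spare sections from your two best-injected brains before using any more mice.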